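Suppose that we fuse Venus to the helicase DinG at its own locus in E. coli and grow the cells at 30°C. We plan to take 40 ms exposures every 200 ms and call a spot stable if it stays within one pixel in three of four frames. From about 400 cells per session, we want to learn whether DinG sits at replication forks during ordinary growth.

Measure the fusion against an equally bright strain expressing only Venus from the same transcription and translation signals, and against non-replicating fusion cells.

To see why, list what can make a stable spot: autofluorescence, expression of the fluorophore, DinG held somewhere regardless of replication, and DinG at forks. Let U, V, N and F be the fractions of cells with spots in untagged, Venus-only, washed stationary-phase fusion and growing fusion cultures.

F − U discounts only the first source. The second can be large: from the recG or rep promoter in growing E. coli, V is about 0.30 while U is below 0.01. Position cannot separate the sources, because midcell and quarter-cell windows span about 80% of the nucleoid.

F − V discounts the first two sources, and F − N tests dependence on replication. V differs between labs and is not fixed across targets, so measure your own, with identical settings and blind scoring in at least three experiments.

Conclude that DinG binds forks only when both differences exceed replicate variation.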